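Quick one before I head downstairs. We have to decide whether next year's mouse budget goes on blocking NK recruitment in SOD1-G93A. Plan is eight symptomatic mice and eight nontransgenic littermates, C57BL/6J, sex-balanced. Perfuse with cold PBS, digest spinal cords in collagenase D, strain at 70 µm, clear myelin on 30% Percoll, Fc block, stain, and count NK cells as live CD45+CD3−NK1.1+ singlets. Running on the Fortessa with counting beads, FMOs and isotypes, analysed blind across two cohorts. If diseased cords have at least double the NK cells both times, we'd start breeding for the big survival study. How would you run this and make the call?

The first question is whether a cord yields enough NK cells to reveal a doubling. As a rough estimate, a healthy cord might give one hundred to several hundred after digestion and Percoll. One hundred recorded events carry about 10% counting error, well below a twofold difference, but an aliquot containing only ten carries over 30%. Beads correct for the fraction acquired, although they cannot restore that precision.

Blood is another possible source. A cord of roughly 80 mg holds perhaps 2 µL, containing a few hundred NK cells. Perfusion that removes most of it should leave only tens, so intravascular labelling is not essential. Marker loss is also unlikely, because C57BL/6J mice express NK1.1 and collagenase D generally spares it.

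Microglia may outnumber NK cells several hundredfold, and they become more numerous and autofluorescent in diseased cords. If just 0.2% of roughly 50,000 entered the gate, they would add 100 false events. That alone could approach a doubling, so does anything in the panel keep them out? Microglia and macrophages are both CD45+ and CD3−, which leaves NK1.1 as the only evidence of lineage. Fc block, FMOs and isotypes address background, but cannot say what kind of cell carries a real signal. If activated myeloid cells display NK1.1, they would pass every control. The error would fall mainly on diseased cords and repeat in both cohorts. Findings on NK infiltration in this model differ between labs, so identity needs checking in your own cords.

Run the cohorts with CX3CR1, F4/80 and NKp46 added. Exclude microglia and macrophages first, then count CD45-high CD3−NK1.1+NKp46+ cells, acquiring the whole sample. Backgate the original population onto CD45 against CX3CR1 to see what it contained. Start breeding only if the stricter count per cord doubles in both cohorts, and hold off if the rise disappears with myeloid exclusion.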